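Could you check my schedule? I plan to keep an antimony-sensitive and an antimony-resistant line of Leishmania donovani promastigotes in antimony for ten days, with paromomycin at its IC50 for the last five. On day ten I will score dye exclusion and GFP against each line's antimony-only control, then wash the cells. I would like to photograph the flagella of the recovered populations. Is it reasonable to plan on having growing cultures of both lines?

Rejecting this plan because stained survivors sometimes fail to recover would cost you time for nothing. That trouble arises when bortezomib follows antimony: a sensitive line can score near its control yet mostly fail to regrow within three weeks, while a resistant line looks almost dead and comes back. Your second drug is paromomycin, at its IC50 for the last five days, and both kinds of line recover from that schedule. Stain and wash as planned, expect both to grow, and take your photographs once the cultures are dense enough.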